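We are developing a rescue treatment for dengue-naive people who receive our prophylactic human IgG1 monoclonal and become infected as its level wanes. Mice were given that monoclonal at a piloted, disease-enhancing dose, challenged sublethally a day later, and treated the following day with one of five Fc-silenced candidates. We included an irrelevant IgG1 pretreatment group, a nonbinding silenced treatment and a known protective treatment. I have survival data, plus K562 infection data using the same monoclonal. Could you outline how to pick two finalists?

You can pick them from the experiment you have already done.

A laboratory enhancer misleads when it stands in for different antibodies in patients. Silenced candidates seem to protect partly through competition, so mouse serum or a single monoclonal can rule out treatments that would succeed against human convalescent serum. Your intended recipients, however, have no earlier dengue immunity. The enhancing antibody they would carry into an infection is your product, which is exactly what the mice received. There is no mismatch for donor sera to correct, and the ordinary analysis applies.

1. Examine the controls first. Animals pretreated with irrelevant IgG1 should have survived, as should those given the known protective treatment. Animals given your product and the nonbinding treatment should have reached humane endpoints. Repeat any run that fails these checks.
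2. Draw survival curves and compare each candidate with the nonbinding group. Report group sizes and uncertainty, because small groups seldom separate close competitors.
3. Remove candidates that clearly fail to protect, and order the remainder by survival.
4. For the K562 data, divide the percentage of cells infected with product plus candidate by the percentage with product alone, using the product's peak enhancing concentration. Less than about 0.5 at 1,000 ng/mL of candidate is a tentative sign of protection.
5. Set those ratios beside survival. The threshold has little evidence behind it, so revise it if the animals disagree. Where the measures agree, use the ratio to break ties, in preference to comparing neutralization or avidity between epitopes.
6. Take the top two forward and confirm them in an independent run with randomized allocation and blinded scoring.

State the conclusion as rescue from disease enhanced by your monoclonal in mice. Whether that translates into clinical benefit remains to be established.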